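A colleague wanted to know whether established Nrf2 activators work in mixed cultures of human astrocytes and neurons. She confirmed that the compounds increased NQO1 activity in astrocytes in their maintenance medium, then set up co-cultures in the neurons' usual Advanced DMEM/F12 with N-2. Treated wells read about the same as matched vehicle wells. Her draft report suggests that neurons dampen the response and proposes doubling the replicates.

Validating drugs in one medium and using them in another is routine, but it assumes that the baseline stays put. This neuronal medium can lift astrocytic Nrf2 to an apparent ceiling without any neurons present. Keap1-directed activators then give roughly no induction, however many wells are run.

She should plate astrocytes alone in maintenance medium, her neuronal medium and Neurobasal/B-27, matching co-culture density and timing. Each gets vehicle or 40 µM dimethyl fumarate for about 30 hours, with NQO1 read in the linear range. Two ratios matter: vehicle over maintenance vehicle, and treated over vehicle within each medium. If the first is high and the second is near 1, saturation is likely. Nrf2 siRNA, against a non-targeting control, will show whether the rise depends on Nrf2.

The first remedy is a different base, because the rise persists without cAMP or GDNF. Evidence for Neurobasal/B-27 is thin and covers only astrocytes alone, with added KCl. She should confirm neuronal differentiation and co-culture induction in it before choosing replicate numbers.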